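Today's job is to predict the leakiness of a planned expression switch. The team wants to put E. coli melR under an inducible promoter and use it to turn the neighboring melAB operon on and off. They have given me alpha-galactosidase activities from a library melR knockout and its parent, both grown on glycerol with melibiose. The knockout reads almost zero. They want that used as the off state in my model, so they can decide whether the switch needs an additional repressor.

My prediction rests on that zero coming from an intact melAB operon. If the deletion also removed its promoter or the start of melA, I could predict a tight switch from a broken gene.

Before fitting, I'll find the construction primers' homology arms in the parent sequence and check everything between them against the current annotation, including binding sites. If the operon and its controls are untouched, the value stands. Otherwise, I need an internal melR deletion that spares them, with sequenced junctions and fresh assays. The repressor decision waits for that baseline.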